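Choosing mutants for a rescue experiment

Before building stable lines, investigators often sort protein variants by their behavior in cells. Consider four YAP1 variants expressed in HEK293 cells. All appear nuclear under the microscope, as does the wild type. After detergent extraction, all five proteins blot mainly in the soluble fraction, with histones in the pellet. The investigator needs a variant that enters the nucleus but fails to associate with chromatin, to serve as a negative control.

These blots cannot guide the choice, because YAP1 may escape during extraction while histones remain. Ordinary fractionation, verified by immunofluorescence, normally suffices for localization. When visibly nuclear YAP1 blots as soluble, treat rinsed, intact cells for 30 minutes with 1 mM DSP, a reducible crosslinker. Quench with Tris, remove background protein with 6 M guanidine, wash the pellet and cleave with DTT. Shortlist variants retained less than equally expressed wild type. Laboratories report inconsistent losses for unknown reasons, so test your own with a DSP-free control and confirm that actin is depleted.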